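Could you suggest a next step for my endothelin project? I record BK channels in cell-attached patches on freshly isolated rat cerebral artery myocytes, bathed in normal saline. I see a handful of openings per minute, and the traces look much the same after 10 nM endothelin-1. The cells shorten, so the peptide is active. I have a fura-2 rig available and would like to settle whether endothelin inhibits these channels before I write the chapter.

Most people would first depolarize the patch to get more openings, or remove calcium to simplify things. Depolarization leaves endothelin free to raise calcium, which activates BK channels and can cancel inhibition. Chelation or store depletion may disable the inhibitory pathway, since enzymes such as cytosolic phospholipase A2 need calcium, though that risk is inferred from the mechanism.

Instead, hold calcium high before endothelin arrives. This gives you activity to inhibit, prevents a further rise, and keeps calcium-dependent signaling available.

1. Use a bath of (mM) 140 NaCl, 5.4 KCl, 1.8 CaCl2, 1 MgCl2, 5 HEPES and 10 glucose. Fill pipettes with 145 KCl, 1.8 CaCl2, 1.1 MgCl2 and 5 HEPES. Bring both to pH 7.4.
2. Seal at room temperature and record baseline with the pipette at 0 mV.
3. Add 1 µM ionomycin and wait for a stable plateau.
4. Add endothelin with ionomycin still present. Start with three to five minutes per period, extending until successive segments agree.
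5. Calculate NPo = Σ(j × t_j)/T, where t_j is time with j channels open and T is total time. Inhibition is 1 − NPo(endothelin plus ionomycin)/NPo(ionomycin).
6. Use fura-2 to confirm that endothelin adds no calcium rise above the plateau.
7. Run endothelin-only cells for comparison and ionomycin-plus-vehicle cells for rundown. Watch unitary amplitude, because the cell's voltage is unclamped.
8. In separate cells, give an endothelin receptor antagonist before the peptide. To probe the pathway, use 20 µM AACOCF3 against phospholipase A2 or 10 µM 17-ODYA against 20-HETE synthesis. Compare each response with its own blocker-plus-ionomycin plateau.

Support for this approach is limited to one agonist and cell type, so your controls matter. A decrease would establish inhibition under imposed high calcium, leaving its physiological size open.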